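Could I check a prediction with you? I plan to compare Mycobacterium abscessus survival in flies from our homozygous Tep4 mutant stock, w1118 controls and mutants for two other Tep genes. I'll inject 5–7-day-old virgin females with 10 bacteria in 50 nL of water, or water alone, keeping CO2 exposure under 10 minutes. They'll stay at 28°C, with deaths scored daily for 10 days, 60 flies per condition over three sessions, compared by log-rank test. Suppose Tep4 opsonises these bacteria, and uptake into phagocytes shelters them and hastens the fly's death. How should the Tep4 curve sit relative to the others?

Let's ride along with the ten bacteria. They wait briefly in water, which their waxy envelope tolerates well, and then enter haemolymph at 28°C, a temperature at which they can grow. The fly wakes within minutes, and neither the short anaesthesia nor the wound should have much bearing on an infection lasting days. In a w1118 fly, Tep4 coats the bacteria and phagocytes take them up over minutes to hours. On our assumption, they are then sheltered from circulating defences, multiply and eventually kill the host.

In the Tep4 mutant, the same bacteria stay outside for longer, exposed to antimicrobial peptides while they are still few. Could other receptors take them in anyway? Some uptake will surely continue, but to erase the effect it would have to be nearly as fast as uptake with Tep4. If Tep4 contributes appreciably, as we are supposing, fewer founders reach shelter early, and we get partial protection.

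Now let's take the fly's side. Could such a small dose leave everyone alive at day 10? Even at a rough net doubling time of 12 hours, ten bacteria can reach a million in eight or nine days, so deaths should fall late in our window but plausibly within it. Could the mutant stock simply be frail? It would need substantial mortality from wounding or warmth alone to hide the benefit. That is unlikely in young females over ten days, and our water-injected groups would reveal it.

So we expect the infected Tep4 curve to sit above and to the right of w1118, with later deaths and more survivors at day 10. The other two Tep mutants should track w1118, provided those proteins do not also opsonise this bacterium. The curves should overlap early and separate in the later days, while the water-injected flies stay near full survival.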